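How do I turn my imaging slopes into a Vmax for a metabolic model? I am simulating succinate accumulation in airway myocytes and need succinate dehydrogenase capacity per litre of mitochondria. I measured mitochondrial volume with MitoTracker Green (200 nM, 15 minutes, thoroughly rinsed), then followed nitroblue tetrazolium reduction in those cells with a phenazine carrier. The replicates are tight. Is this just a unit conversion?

Remeasure activity in unstained sister cultures before you fix that parameter. Your staining conditions can depress succinate dehydrogenase activity, and neither rinsing nor the phenazine carrier protects against it. Tight replicates may simply share the bias. A Vmax set too low would make your simulated cells accumulate succinate too readily, and there is no accepted multiplier to repair it.

Fit the linear part of each new 570 nm trace, usually about eight minutes, and subtract the slope without succinate. Divide this net optical density change per minute by (26,478 M⁻¹ cm⁻¹ × path length in cm). Then divide the mean rate by the mean mitochondrial volume fraction from your stained dishes. That gives a population estimate.

If the model needs paired values from individual cells, repeat with matrix-targeted GFP. It appears to spare activity, although support is limited, so include unlabelled controls. GFP can also give larger volume fractions than MitoTracker, and which is truer is unsettled, so avoid mixing labels.

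Finally, the result describes formazan production capacity under assay conditions. It does not measure ongoing respiration.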